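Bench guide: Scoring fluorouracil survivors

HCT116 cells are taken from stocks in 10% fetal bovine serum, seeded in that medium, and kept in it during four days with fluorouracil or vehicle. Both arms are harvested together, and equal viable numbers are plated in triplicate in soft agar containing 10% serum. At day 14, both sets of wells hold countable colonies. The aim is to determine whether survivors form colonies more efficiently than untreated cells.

1. Use the vehicle arm as the baseline. An extra control is warranted when cells spend the days before harvest in reduced serum, which can suppress later colony growth. These cells stayed in 10% throughout, so the existing pair is sufficient.
2. Divide each well's colony count by the viable cells plated, which expresses growth per living cell.
3. Subtract mean vehicle efficiency from mean survivor efficiency, and repeat with independent cultures to estimate variation. A reproducible positive difference shows that survivors form colonies more efficiently.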